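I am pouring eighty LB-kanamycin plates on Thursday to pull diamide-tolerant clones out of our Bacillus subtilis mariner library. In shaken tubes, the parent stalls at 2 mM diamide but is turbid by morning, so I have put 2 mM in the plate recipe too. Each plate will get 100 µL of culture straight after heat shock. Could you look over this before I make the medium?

At 2 mM, all eighty plates may stay blank. Your tubes probably recover because the population uses up the diamide, while diffusion keeps replenishing it around a lone cell on agar. Even 400 µM can stop colonies, yet 100 µM can let poorly tolerant satellites through.

Use Thursday for a small, freshly poured series at 0, 50, 100, 200, 300 and 400 µM, keeping your heat shock, kanamycin and inoculum unchanged. After 40 hours at 37 °C, scale up whichever concentration leaves separate colonies and no satellites. Should only the control grow, reduce the diamide further.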